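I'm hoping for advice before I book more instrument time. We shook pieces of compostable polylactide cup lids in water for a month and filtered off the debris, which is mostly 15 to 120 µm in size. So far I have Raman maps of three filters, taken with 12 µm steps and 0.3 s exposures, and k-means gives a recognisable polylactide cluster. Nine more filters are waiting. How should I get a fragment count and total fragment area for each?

Adding up that cluster could miss around half your fragments and more of their area, because short exposures leave weak spectra unassigned, above all at the rims. I would base the geometry on photographs.

1. Clamp each filter flat and image it in darkfield, with over 50 pixels covering the smallest fragment. The fragments must lie apart.
2. Smooth slightly, then threshold each pixel against its Gaussian-weighted neighbourhood mean minus a constant. Try 49- and 9-pixel windows for large and small debris.
3. Tune against several manually outlined fields, minimising the mean relative error in count, area and summed Feret diameters. Review false hits and omissions separately.
4. Identify every object from a central spectrum of about 20 s, moving onto solid material for curled pieces. Check extra spots on a few.
5. Total the number and photographed area of confirmed polylactide fragments.

Experience elsewhere is mixed, so compare your three maps with the new results to learn your actual recovery. Until then, label them probable underestimates and apply no correction factor.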